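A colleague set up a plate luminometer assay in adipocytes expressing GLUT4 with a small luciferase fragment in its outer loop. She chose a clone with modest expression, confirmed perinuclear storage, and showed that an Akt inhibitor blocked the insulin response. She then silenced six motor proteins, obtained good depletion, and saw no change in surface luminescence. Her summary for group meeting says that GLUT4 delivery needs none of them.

So far, she has shown only that the reporter was unaffected. Added GLUT4 can behave normally with inhibitors yet miss gene depletion, whatever instrument reads it. She should repeat the six knockdowns in parental adipocytes, staining native surface GLUT4. To keep the luminometer assay, she should silence about ten known regulators in both lines, normalise to non-targeting controls, and regress reporter responses on parental responses. Surface transferrin receptor, analysed identically, controls for the lines themselves. If its slope approaches one while the GLUT4 slope stays flat, the reporter is at fault.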